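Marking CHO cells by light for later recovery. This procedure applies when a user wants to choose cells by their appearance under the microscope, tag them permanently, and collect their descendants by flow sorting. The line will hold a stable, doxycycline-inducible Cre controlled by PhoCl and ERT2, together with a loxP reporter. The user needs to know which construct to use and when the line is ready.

Approving a line because it turns red and has a clean dark control can mean approving one that tags nothing. Cre caged at both ends can behave this way in stable, inducible HEK293T cells. The design below works there and needs checking in CHO cells.

1. For new lines, use Cre-PhoCl-ERT2-ERT2, with intact Cre, an exposed N-terminus and a seven-residue glycine-serine linker between the anchors. One cleavage then frees Cre from both.
2. Isolate low expressers before adding the reporter, because dark recombination tags unwanted cells permanently.
3. Test 2 and 10 nM doxycycline first, since reducing expression lowers both leak and intended tagging.
4. Induce for about 24 hours and exchange the medium. Begin with three 30-second exposures at 405 nm and 0.5 mW/mm², four hours apart. Confirm reddening at once, as it fades in minutes.
5. Read the reporter five to six days after induction, including untreated, light-only, doxycycline-only and constitutive Cre controls. These separate light-driven tagging from leak and reporter faults.
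6. Approve any line, including an existing flanked one, that yields enough tagged cells above doxycycline alone.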